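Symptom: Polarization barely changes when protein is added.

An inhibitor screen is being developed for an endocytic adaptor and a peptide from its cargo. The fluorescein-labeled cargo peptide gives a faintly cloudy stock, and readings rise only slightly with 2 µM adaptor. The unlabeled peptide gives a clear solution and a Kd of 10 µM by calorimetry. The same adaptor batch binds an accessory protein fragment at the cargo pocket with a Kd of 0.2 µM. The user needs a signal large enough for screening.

Likely cause: The dye has probably reduced the peptide's solubility, and whatever dissolves binds weakly. Even fully dissolved tracer would be only about one-sixth bound. Extra adaptor would make inhibitors look weaker, while relocating the dye might help solubility but is unlikely to fix affinity.

Remedy: Make the accessory fragment your tracer, preserving the boundaries known to bind. Confirm that it is soluble after labeling, then measure its Kd with an adaptor construct whose pocket is exposed. Use total adaptor equal to that Kd plus half the tracer concentration, which binds half the tracer.

Verification: Titrate unlabeled cargo peptide to about 200 µM, twenty times its expected inhibition constant. Polarization must fall sigmoidally toward the free-tracer reading. This shows that the two compete and gives the screen its positive control. Extract affinity with a full competitive equilibrium fit, and revalidate in plates with DMSO.

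Limits: Hits may block both partners, and cargo-selective compounds may escape detection. Confirm every hit against the cargo itself, for example by pull-down.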